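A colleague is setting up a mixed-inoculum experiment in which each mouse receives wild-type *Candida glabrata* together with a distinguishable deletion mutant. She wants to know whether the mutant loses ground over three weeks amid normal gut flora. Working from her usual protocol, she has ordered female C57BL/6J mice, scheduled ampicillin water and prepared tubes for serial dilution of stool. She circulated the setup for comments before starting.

Leave out the ampicillin, since disturbing bacterial competitors could conceal the mutant's disadvantage. First gavage 10⁸ wild-type cells once into several cages of mice on chow and plain water. Plate undiluted samples too, because cecal carriage may be only about 10³ CFU/g. Three-week persistence is supported by just one facility, while mice elsewhere can lose similar doses within days, and nobody knows why. Start the competition only if most pilot mice plateau and remain positive on day 21, with saline controls negative. Be ready for real clearance.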